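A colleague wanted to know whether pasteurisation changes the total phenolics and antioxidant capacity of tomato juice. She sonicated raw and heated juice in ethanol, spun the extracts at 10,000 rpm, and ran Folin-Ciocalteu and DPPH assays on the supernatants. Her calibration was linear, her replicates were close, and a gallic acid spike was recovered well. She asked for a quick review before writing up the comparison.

Repeat the assays on uncleared extract, and remove the solids only after the reaction has finished. The discarded pellets probably held compounds that would have reacted, since sonication in ethanol need not free them all. Folin values can come out about a fifth to a third low this way, although DPPH may suffer much less. Swapping the spin for a filter at the same stage would not solve it.

Heating could change how much material stays with the pulp, so the error may not cancel between treatments. Calibration, replicates and a dissolved spike cannot detect material that leaves with particles.

For the repeat, follow these steps.

1. Sonicate 1 mL of juice with 4 mL of ethanol for 30 minutes.
2. Mix the solids back into suspension whenever you dilute or pipette.
3. Give the cloudy aliquots their full reaction time, starting them at intervals to allow for slow filtration.
4. Push each finished mixture through 0.22 μm Nylon 66 and read at once, using 760 nm for Folin.
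5. Process standards and reagent blanks identically. Calculate gallic acid equivalents as dilution factor × (blank-corrected absorbance − intercept) / slope.

Compare reacted standards before and after filtering, because DPPH retained on the membrane would look like radical scavenging. Include a filtered sample blank lacking colour reagent, and confirm agreement between two dilutions.

The evidence behind this advice is narrow, and tomato may behave differently. Assay both raw and heated extracts in both orders, and calculate 100 × (1 − result clarified before / result clarified after). If this shortfall is negligible, the original comparison stands. If workload forces early clarification, use a low-speed spin and filtration throughout, and label the results as the clarified fraction. Any signal gained should not be called purely phenolic, since ascorbate and other reductants also respond.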